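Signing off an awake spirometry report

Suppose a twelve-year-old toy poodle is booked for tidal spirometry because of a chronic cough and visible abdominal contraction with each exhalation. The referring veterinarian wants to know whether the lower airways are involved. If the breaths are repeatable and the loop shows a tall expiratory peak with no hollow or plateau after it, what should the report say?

A report of "no lower airway obstruction" could miss severe bronchomalacia. Small dogs with that disease and expiratory effort produce exactly this loop. They expel air fast and finish with a long, weak flow that takes up much time but almost no width on the volume axis. Their peak expiratory flow is also raised relative to peak inspiratory flow.

Open the time plots for 5–10 clean breaths. Mark the point where expiratory flow sinks below 25% of its maximum, and calculate what fraction of expiratory time comes after it. Expect about three quarters in an affected dog and very little in a healthy one. Next, find the area under the volume-time curve as volume runs from tidal volume to zero. Divide it by the product of tidal volume and expiratory time, and convert to a percentage.

If the tail is unconvincing, refit the mask, zero the flow signal and record afresh. With a fraction over 0.14 or an area at or below 31%, both provisional thresholds, report abnormal expiration and recommend bronchoscopy to establish the cause.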